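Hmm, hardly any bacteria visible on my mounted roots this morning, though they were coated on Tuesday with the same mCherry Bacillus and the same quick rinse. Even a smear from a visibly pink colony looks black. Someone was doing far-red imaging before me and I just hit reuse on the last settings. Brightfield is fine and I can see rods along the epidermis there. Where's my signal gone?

Your signal is almost certainly being lost to the reused far-red settings. Light at 633 or 640 nm barely excites mCherry, and a far-red detection window misses most of its emission. A pink colony contains plenty of mature protein, so a black smear points to the microscope, and the rods in brightfield suggest your coating survived the rinse.

Use the colony smear to work through these in order, sparing your roots from bleaching:

1. Restore the mCherry settings. Open an image of your own that worked and reuse its settings, or load the mCherry preset. Otherwise, excite at 561 or 594 nm and collect roughly 580 to 650 nm (starting near 605 with the 594 line). On a widefield scope, choose the mCherry or Texas Red cube.
2. Check the rest of the light path. The 561 laser may be switched off or still warming up, and the dichroic must match it. Confirm that the shutter is open and the right detector is active.
3. Reset the sensitivity. Focus in brightfield, start at about 2% laser power with the pinhole at 1 Airy unit, and raise the gain until cells appear. On a camera, try 100 to 500 ms. Autoscale the display too, since inherited contrast limits can make a good image look black.

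The quickest way to separate settings from hardware is to view the smear through the eyepieces with the lamp and a red filter cube. If it glows there, the fault is in the acquisition settings or laser path. If a known red fluorescent slide also stays black with the correct settings, ask the facility manager to check the instrument, and keep your roots moist meanwhile.

Once the smear is bright, return to the roots, expecting to need somewhat more gain. Keep detection below about 650 nm to limit chlorophyll fluorescence, and check an uncoated root for background. Then save the configuration under your own name for next time.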